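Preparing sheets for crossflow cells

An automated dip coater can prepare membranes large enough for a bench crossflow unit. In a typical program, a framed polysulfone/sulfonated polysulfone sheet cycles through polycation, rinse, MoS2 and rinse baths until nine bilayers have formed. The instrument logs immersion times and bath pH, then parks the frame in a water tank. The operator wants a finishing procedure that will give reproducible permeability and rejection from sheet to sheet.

The program should end before the parking tank, because a coating that has never dried can peel away even in still water. Remove the rinsed sheet, warm it at 60 °C for about 10 minutes, and then immerse it. Partial drying probably draws film and support closer together, whereas complete drying ruins the support's permeability. A nanosheet polycation keeps the flow penalty small by limiting restacking.

These conditions are only a starting point for larger sheets. Soak dried and undried offcuts, and adopt the mildest treatment that leaves no loose film.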